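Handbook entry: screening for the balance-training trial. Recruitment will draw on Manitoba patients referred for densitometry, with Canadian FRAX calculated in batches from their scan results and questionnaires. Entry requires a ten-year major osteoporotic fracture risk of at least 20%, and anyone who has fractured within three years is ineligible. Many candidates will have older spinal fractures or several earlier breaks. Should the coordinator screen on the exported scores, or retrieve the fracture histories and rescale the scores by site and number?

Retrieve the histories and rescale. In these patients, FRAX understates risk after old clinical vertebral or multiple fractures, so screening on the export would reject some people whose risk meets the entry requirement.

1. List each candidate's clinically diagnosed, low-trauma fractures, ignoring the skull, cervical spine, hands, ankles and feet. The export cannot supply this detail because its fracture field is only yes or no.
2. Confirm that femoral neck density and previous fracture were entered, since the multipliers assume both.
3. Multiply major osteoporotic probability by 1.3 for a clinical vertebral fracture or two or more fractures. True incidence is roughly 30% higher than predicted, so 17% becomes about 22%.
4. Multiply hip probability by 1.7 for two or more fractures, so that baseline hip risk is not understated either.
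5. Add nothing for a hip fracture itself, which brings no clear excess.
6. Where both qualifying histories occur, try 1.3 once and check that subgroup's calibration, as the combination is less settled.

Apply the 20% entry rule to the adjusted figure.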